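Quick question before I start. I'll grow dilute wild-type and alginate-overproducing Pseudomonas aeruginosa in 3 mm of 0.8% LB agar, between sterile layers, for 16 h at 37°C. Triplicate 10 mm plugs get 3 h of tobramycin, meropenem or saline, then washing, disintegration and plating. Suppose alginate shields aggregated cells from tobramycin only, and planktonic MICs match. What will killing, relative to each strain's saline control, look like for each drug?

The main thing I'd weigh is whether your strains reach treatment in the same physiological state. Making alginate diverts carbon and energy, so the overproducer could form smaller aggregates or still be growing when the wild type has slowed. Normalizing to saline corrects for cell number, but not for growth-dependent susceptibility. To overturn your comparison, though, one strain would have to be substantially more active than the other at 16 h. By then, both should have formed aggregates whose growth is restricted largely by oxygen supply, which tends to narrow a modest difference in growth rate. Your saline counts will reveal a gross difference in yield, and meropenem is a useful check because its killing depends so strongly on growth.

The other question is whether three hours lets the drugs reach the cells. Small molecules cross a few millimetres of dilute agar in roughly one to a few hours, so the cells will see a rising concentration for part of the treatment, and agar may retard tobramycin somewhat. Both strains sit in the same gel with the same geometry, so this should reduce absolute killing without changing their order, provided you dose well above the MIC.

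On your assumption, expect tobramycin to reduce wild-type counts clearly relative to saline, while the overproducer retains a substantially larger surviving fraction. The size of that gap will depend on dose. Meropenem should give about the same surviving fraction in both strains, probably with only modest killing, because three hours is a short exposure for a beta-lactam acting on slowly growing cells. Matching planktonic MICs fit that pattern, since the protection depends on alginate accumulating around aggregated cells.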